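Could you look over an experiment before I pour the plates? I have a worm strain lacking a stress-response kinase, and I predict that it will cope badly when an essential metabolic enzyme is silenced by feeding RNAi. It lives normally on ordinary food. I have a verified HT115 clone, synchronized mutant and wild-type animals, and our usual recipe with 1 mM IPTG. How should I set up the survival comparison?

Survival curves separate only when the stress is mild enough for the protective pathway to help. Your kinase may buffer a partial enzyme shortage, but it probably cannot rescue near-total loss. Your usual recipe could therefore give matching curves even if your prediction is right.

Find the dose before pouring the full batch. Induce cultures with 0.1, 0.25 and 1 mM IPTG for a fixed time, say three hours, and seed at equal density. Begin with matching IPTG in the plates, although that needs its own calibration. Add worms at late L4 to avoid larval arrest. Keep the condition that costs wild type roughly 15–20% of its mean lifespan. I would bet first on 0.25 mM, but support for that figure is limited, so trust your pilot.

Then run both strains on RNAi and equally induced empty vector, preferably at two doses. Use a log-rank test on the treated groups, compare the fraction of lifespan each strain loses, and confirm similar knockdown by qRT-PCR. Should both collapse together, go lower. Should neither respond, go higher.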